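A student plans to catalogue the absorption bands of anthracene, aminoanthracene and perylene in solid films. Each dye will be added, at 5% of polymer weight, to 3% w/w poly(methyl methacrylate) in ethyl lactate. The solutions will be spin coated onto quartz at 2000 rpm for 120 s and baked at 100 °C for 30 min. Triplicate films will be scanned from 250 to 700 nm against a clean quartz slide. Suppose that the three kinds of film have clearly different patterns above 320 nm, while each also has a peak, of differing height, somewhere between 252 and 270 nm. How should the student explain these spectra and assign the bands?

A peak near the same wavelength in every film invites suspicion of the shared ingredient, particularly as the polymer is in twentyfold excess and the quartz reference does not subtract it. However, PMMA has only unconjugated ester groups, whose weak absorption lies near 215 nm and is almost gone by 250 nm. Residual ethyl lactate behaves similarly. For a film roughly 100 nm thick, their contribution should be a few thousandths of an absorbance unit at most, comparable to or below the baseline changes from reflection. At nominal loading, the dyes should give roughly 0.1 to 0.5 in this region. The polymer is therefore far too weak to explain the peaks.

The dye itself passes through solution, spinning and baking. Spinning discards dye and polymer together, but baking near the polymer's glass transition can let dye escape, especially the relatively volatile anthracene. Aminoanthracene may also oxidise somewhat. These losses could change heights considerably, but they would spoil the assignments only if little parent dye remained. Distinct patterns above 320 nm, at the positions expected for each dye, argue against that.

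The student should assign both regions to the dyes. Anthracene gives a vibronic progression near 325, 340, 358 and 377 nm from its lowest, short-axis-polarised π–π* transition, and a much stronger long-axis transition near 253 nm. Aminoanthracene gives a broader band at roughly 380 to 420 nm, depending on the isomer, with charge-transfer character from the amino group. Its strong anthracene-like ultraviolet band is shifted to roughly 260 to 270 nm. Perylene gives a progression near 390, 410 and 438 nm and a higher π–π* band near 254 nm. The short-wavelength peaks cluster because all three aromatic systems have allowed transitions there. Their heights reflect absorptivity, film thickness and the amount of dye retained, so they should not be converted to molar absorptivities using the nominal loading.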